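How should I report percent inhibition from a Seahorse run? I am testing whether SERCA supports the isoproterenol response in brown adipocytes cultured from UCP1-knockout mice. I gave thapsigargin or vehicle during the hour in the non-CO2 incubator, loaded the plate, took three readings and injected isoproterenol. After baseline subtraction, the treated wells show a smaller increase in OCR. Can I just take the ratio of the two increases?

A smaller increase can arise because the peak came down or because the starting level went up. Thapsigargin can raise resting OCR without altering the stimulated peak. Since you dosed before loading, any such rise is already buried in your first three readings, and your ratio would score it as inhibition.

Repeat the run with the drug in port A, using medium with glucose and 2% fatty-acid-free albumin. Record untreated OCR (B), inject 5 μM thapsigargin or vehicle, and read every six minutes for about an hour (D). Then inject 100 nM isoproterenol and follow it to the peak (P). From group means, report:

Sensitive fraction = 1 − (P − B)drug / (P − B)vehicle.

If only P − D falls, the shifted baseline explains your result. If P − B falls too, dependence is plausible, provided the cells are healthy. Subtracting drug-only wells is no substitute, since that assumes the two effects add.

Expect a fraction near zero in these cells. The evidence for that is limited, so check with SERCA2 knockdown and 20 μM BAPTA-AM.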